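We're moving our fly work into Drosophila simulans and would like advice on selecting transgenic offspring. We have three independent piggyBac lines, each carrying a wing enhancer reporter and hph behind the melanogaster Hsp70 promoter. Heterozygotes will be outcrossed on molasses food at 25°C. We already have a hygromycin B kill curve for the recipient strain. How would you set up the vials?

A new species might tolerate the drug differently, but your kill curve covers that.

It says nothing about the carriers, whose defence comes from a stress promoter in unstressed animals. Resting output from such promoters can vary with the surrounding chromosome, and probably sometimes falls below what resistance requires.

Your three insertions could thus be protected unequally, or not at all, and you might discard a good line as a failed transgenic. In melanogaster, uninduced Hsp70 can serve for G418, puromycin and blasticidin, whereas hph can need repeated heat shocks. Even blasticidin resistance needs them at some locations. For simulans, this is a suspicion to test.

Borrow the melanogaster schedule as a starting point: 37°C for 30 minutes, with vials three-quarters submerged, 24 hours after adding parents and again on days 3, 5 and 7. Test each line's cross and the recipient strain across doses, heated and unheated, with four vials per condition. Include vehicle vials, which will reveal whether simulans tolerates the bath. For each line, adopt the heat treatment and lowest dose that eliminate non-carriers while leaving about half the matching vehicle yield, and confirm the survivors by PCR.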